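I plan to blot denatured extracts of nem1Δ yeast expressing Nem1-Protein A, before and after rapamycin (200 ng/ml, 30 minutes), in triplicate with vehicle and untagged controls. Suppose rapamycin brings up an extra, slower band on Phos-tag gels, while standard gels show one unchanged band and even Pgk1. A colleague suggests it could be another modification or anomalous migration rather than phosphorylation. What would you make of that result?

Phos-tag is a metal-chelating ligand copolymerised into the gel. Loaded with manganese or zinc, it binds phosphate groups reversibly, so phosphorylated molecules are repeatedly held back as they migrate. A phosphate adds only about 80 Da and often makes no visible difference on ordinary SDS gels, but it can produce a distinct slower band on Phos-tag. The informative result is therefore a shift that appears with the ligand and disappears without it.

Your colleague's alternatives would have to reproduce that pattern. Ubiquitin or SUMO would add roughly 10 kDa and should show on the standard gel too, as should substantial glycosylation. Small modifications such as acetylation or methylation could be invisible there, but give Phos-tag nothing to bind. Denaturation makes a persistent complex or folded conformer unlikely, and any inherently odd migration of the fusion protein would be shared by the vehicle sample. Salt or chelators can distort Phos-tag lanes, but they tend to cause warping and smearing, and would hardly generate a discrete extra band only after rapamycin across three identically prepared sets. The untagged control covers cross-reacting proteins, while the unchanged standard band and even Pgk1 argue against a minor form becoming visible just because more Nem1 was loaded.

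I would conclude that rapamycin induces phosphorylation of a fraction of Nem1 within 30 minutes, with no detectable change in its abundance. You can quantify this as the slower band's share of total Nem1 signal in each lane. The size of the shift does not tell you how many sites are involved, and the blot does not identify the kinase or phosphatase responsible. Collapsing the band with phosphatase is the conventional confirmation for a paper, but the comparison you have planned already makes phosphorylation the sound interpretation.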